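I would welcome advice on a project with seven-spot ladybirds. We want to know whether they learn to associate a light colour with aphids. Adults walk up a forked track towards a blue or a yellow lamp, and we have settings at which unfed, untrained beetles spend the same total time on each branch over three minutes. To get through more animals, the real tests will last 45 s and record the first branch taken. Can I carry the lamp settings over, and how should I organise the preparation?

Do not carry them over unchecked, because you have changed both the readout and the window. Time on a branch is roughly the fraction entering multiplied by their mean stay. If one colour keeps ladybirds longer, your adjustment will have tended to dim it until it loses the first choice. Stays twice as long would leave it about a third of first entries. This reasoning comes from walking honey bees and is unproven even there, so the plan checks it in your beetles.

1. Commit now to first entry within 45 s, and define the line that counts as entry. Calibrating on that measure matters more than anything else here.
2. Light one lamp at a time and record what fraction of entrants leave its branch. A difference between colours warns that time and first choice will balance at different settings.
3. Offer both lamps at several intensity ratios, alternating sides. For each ratio, calculate the fraction taking blue first and the time index (tBlue − tYellow)/(tBlue + tYellow), where t is time on each branch. Fit both against log ratio. Adopt the ratio where first choice is 0.5, and note where the index reaches 0.
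4. Set an acceptance margin, say 0.40 to 0.60, and test new beetles. The whole confidence interval for first choice must fit inside it. Separately, graph the share of beetles on each branch every second. If one colour leads and the other overtakes, opposing biases are cancelling in the totals.
5. If the two balance points differ, more dial turning is unlikely to satisfy both. Try another colour pair, or judge trained beetles against the first choices and time courses of controls instead of an assumed 50:50.
6. Show controls the lamps as often and for as long as the trained group, without pairing them with aphids. Merely seeing a colour can change preference for it.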